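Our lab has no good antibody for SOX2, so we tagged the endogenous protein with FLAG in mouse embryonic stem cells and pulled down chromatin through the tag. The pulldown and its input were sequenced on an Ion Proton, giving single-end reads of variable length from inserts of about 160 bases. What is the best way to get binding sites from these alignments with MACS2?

Call peaks twice with `--nomodel --extsize 160 -q 0.05`, changing only whether you supply the input. On any sequencer, uneven input coverage can set MACS2's background too low and create weak peaks. Isolate the calls gained with input, then compare their summits with neighboring pulldown coverage and their SOX2 motif frequency with matched random regions. If most are flat and motif-poor, use the no-control calls, excluding obvious input pileups. If they convince you, or input mainly removes artifacts, retain it. How often inputs misbehave is poorly established, so judge yours directly.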